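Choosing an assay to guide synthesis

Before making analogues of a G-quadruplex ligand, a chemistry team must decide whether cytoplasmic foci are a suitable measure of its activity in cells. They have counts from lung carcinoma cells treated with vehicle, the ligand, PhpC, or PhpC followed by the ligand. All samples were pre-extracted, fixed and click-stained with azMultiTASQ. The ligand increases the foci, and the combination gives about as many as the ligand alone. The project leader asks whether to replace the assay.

A quick verdict that the foci resist unfolding could discard a useful assay. Although PhpC destabilizes G-quadruplexes, it can increase azMultiTASQ foci on its own in this preparation, by roughly half in nuclei and four- to fivefold in cytoplasm. Similar totals may thus conceal a much smaller ligand response sitting on a much higher background.

Base the decision on how far the ligand lifts each background. For every independent experiment, divide the mean cytoplasmic count with ligand by that with vehicle (L/V), and the combination count by that with PhpC alone (PL/P). Form R = (PL/P)/(L/V) and test log R against zero across experiments. Treat nuclei separately.

Keeping the assay is justified if L/V clearly exceeds one, R is below one, and PL − P is smaller than L − V. The last condition matters because a larger denominator lowers a ratio automatically. Check also that crowding has not capped the counts.

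The baseline rise is unexplained and sparsely documented. The team should report its own P/V and seek confirmation with γH2AX before committing to synthesis.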